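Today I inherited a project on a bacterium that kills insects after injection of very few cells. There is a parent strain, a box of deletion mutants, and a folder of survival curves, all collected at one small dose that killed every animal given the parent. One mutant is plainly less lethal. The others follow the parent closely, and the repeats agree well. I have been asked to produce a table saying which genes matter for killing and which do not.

The "do not" column is the one I cannot fill yet. Every parent-infected animal died, so I have no idea how much more than enough that dose was. A partly disabled strain could probably still overpower the host. Good agreement between repeats would not reveal this, and the one obvious mutant proves only that I can see severe damage. For now, the others get the entry "no difference detected at this dose."

My main job is to get just below complete lethality. I will take the parent down in roughly threefold steps until about 5–10% of animals live. Then I will test every strain there and one step above. For something this lethal in flies, 10 and 30 CFU are reasonable first guesses, but they rest on little evidence and my titration overrules them. Each experiment needs more than 50 animals per group.

Can I trust so few cells? Poisson sampling with mean m gives a coefficient of variation of 1/√m and an uninfected fraction of exp(−m). Ten cells means 32% variation, with fewer than one animal in ten thousand missed, which I accept. Three cells means one in twenty missed, enough to account for all the survivors I am hoping for.

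I must plate what I inject for each strain, or a slightly thin suspension could pass for a phenotype. Deaths will also shift later, so I will schedule about four days of checks, well past the old killing window.

Each mutant gets a log-rank comparison with the parent injected alongside it, dose by dose. My table will list time to death and final survival. I will read attenuation at both doses as a likely larger contribution and attenuation at only the lower as a likely smaller one. Then I will repeat with independent cultures and complement where possible. The caption will specify injection, because none of this tests the oral route.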